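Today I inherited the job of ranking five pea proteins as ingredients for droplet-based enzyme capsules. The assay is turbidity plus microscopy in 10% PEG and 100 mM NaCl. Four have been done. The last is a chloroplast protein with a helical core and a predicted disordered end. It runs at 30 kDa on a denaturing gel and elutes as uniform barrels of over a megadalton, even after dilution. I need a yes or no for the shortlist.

Barrels that survive dilution catch my eye, because that disordered end may be folded into their walls. PEG could simply clump them, and I would reject a protein whose subunits condense. So I will dissociate them in urea first and only then add crowder and salt, with urea in that solution too. The final level should be the least that removes barrels by light scattering while preserving the core by circular dichroism. My starting guess is 3 M. To check that any droplets do not depend on denaturation, I will request a nonassembling variant and test it urea-free.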